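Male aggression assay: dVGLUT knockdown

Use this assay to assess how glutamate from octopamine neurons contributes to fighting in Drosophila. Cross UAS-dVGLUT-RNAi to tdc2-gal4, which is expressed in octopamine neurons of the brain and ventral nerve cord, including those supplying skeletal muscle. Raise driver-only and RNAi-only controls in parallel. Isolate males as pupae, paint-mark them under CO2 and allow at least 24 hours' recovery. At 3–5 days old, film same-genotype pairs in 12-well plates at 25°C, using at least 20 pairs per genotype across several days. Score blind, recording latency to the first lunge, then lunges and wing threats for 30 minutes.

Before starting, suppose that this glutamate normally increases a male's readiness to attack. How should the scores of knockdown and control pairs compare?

Reducing dVGLUT limits glutamate loading into vesicles in the targeted neurons, while octopamine is still packaged by its own transporter, VMAT. Knockdown males should therefore lose part of the signal that promotes attack.

Because the driver includes neurons supplying muscle, sluggishness is worth considering as another route to low scores. These neurons are modulatory, however, and the main glutamatergic motor neurons that drive contraction lie outside the driver, so a gross movement defect is unlikely. Males in a small well also meet repeatedly over 30 minutes. Any mild slowing would push scores in the same direction as reduced aggression, so it would not alter the prediction, and marked inactivity would be evident in the films.

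Knockdown pairs should take longer to deliver their first lunge and perform fewer lunges and wing threats than both driver-only and RNAi-only pairs, which should broadly resemble each other. Expect fighting to be reduced but still present, since RNAi is partial and octopamine signalling remains.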